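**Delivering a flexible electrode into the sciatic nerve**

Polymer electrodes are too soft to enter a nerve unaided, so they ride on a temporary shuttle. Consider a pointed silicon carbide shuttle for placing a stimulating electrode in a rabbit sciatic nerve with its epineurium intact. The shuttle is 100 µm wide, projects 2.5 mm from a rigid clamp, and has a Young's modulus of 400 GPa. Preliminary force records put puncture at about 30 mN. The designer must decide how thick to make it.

The answer depends chiefly on what holds the tip. The customary buckling calculation treats it as pinned by the tissue, with an effective length factor K = 0.7. A nerve, however, is rounded, mobile and tough. Even a sharp point can slide across it, and a point that catches can travel sideways as the nerve rolls. The shuttle then approaches a fixed-free column, with K = 2, and carries only about an eighth of the predicted load. Because contact differs at every attempt, K = 2 is the baseline before any safety margin.

1. Establish the peak penetration force F using shuttles too stiff to buckle. Weak ones register only the easy entries.

2. Require π²EI/(KL)² > F with K = 2, where E is the modulus and L is the unsupported length. For width w and smaller thickness t, I = wt³/12.

3. Solve t = [12F(2L)²/(π²Ew)]^(1/3). Here the minimum is about 28 µm, twice the 14 µm obtained by assuming pinning.

4. Update F for that thickness and repeat until the answer settles, since thicker sections need more force. If F became 34 mN, t would be about 30 µm.

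5. Add a separate allowance for force scatter and fabrication tolerance. Doubling the load capacity, for example, would bring t to about 37 µm.

6. If that section would cause too much injury, shorten the shuttle, choose a stiffer material, or add a rib to make a T-section. Retain K = 2.

The rule rests on limited evidence from excised ganglia, and its extension to nerve trunks is an expectation. Verify it with force records and video of repeated insertions into fresh nerve at surgical angles, because a flat, secured phantom can conceal sliding. Puncture gives a sudden force drop, while buckling gives bowing without one. Compare any failure loads with predictions for K = 0.7, 1 and 2.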